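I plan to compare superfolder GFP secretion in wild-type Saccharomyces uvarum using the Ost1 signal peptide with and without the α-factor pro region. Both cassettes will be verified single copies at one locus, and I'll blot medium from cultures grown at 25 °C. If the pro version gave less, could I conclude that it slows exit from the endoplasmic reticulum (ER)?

Unequal gene dosage is the usual worry, but your matched integrations dispose of that. The harder issue is reading one step's speed from a whole pathway's output. A change can quicken an early step and still increase losses at a later one.

In wild-type S. cerevisiae, adding the pro region to Ost1 speeds ER exit, yet can reduce GFP secretion through greater Vps10-dependent diversion to the vacuole. If your species does likewise, your conclusion would be backwards.

This GFP needs the pro region mainly for posttranslational ER entry, which Ost1 bypasses. Whether keeping it hurts needs testing, since the hybrid does well in Pichia and other labs' rankings vary with the protein. Stain vacuoles with FM 4-64 and look for GFP inside them. Then blot cells and medium for yield and cleavage, adding the complete α-factor leader as a third construct, with and without functional Vps10. If diversion explains the gap, disabling Vps10 should narrow it.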